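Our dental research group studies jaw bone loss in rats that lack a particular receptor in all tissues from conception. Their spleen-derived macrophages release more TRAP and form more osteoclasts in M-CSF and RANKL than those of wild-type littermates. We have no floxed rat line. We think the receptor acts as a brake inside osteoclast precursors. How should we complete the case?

Start again with wild-type spleens and remove the receptor in the dish. Your present cells developed amid a mutant rat's hormones and cytokines, which could have changed their responsiveness or the mixture of precursors. That could explain everything you measured, however many rats you add. The evidence for such carry-over is limited to one mouse kinase family, so test it directly.

Split each wild-type macrophage preparation before RANKL. Deliver Cas9 with either of two receptor guides or a neutral-locus guide, then confirm protein loss and comparable viability. Replate equally in M-CSF with no, submaximal or full RANKL. Measure secreted TRAP, TRAP-positive multinucleated cells and hydroxyapatite resorption. Calculate edited minus control for each rat, and compare the mean and confidence interval with your knockout-versus-wild-type difference.

If both guides recreate the increase, your proposed brake gains support. If efficient editing clearly fails to, favour action in other cells, while allowing for earlier developmental roles. Also check that the receptor's ligand is present in the medium. An antagonist cannot replace deletion because it may hit other targets.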